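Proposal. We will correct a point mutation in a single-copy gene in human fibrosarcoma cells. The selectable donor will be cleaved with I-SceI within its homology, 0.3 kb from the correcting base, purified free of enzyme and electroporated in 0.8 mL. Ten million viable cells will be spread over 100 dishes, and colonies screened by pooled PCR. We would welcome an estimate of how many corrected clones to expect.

Review. Readers may ask about off-target nuclease damage, but no enzyme enters these cells.

My reservation is that the donor loses the protection of being a closed circle before its most hazardous step. A change that helps the last stage of a process can lower the overall yield if it makes an earlier stage harder to survive. The ends should help this donor integrate, but may also get it degraded during delivery. That account is only plausible, yet the practical risk is that you screen 100 dishes for nothing and abandon a correctable mutation.

I would expect around 3,500 resistant colonies, and quite possibly no corrected clone. In the fibrosarcoma line for which figures exist, circular donor cut within the cell gives nearly three times as many colonies, of which roughly 0.3 to 4 per thousand are targeted. Some of that advantage may reflect the extra DNA delivered. Your spacing adds a further loss, since only about one targeted clone in five keeps so close an edit, against perhaps two in three at 1.2 kb. Both fractions are rough.

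Please reposition the cut about 1 kb from the base, and electroporate 10 micrograms of undigested donor with about 13 micrograms of nuclear-localized I-SceI plasmid. Set the dish count from a pilot with total DNA matched, and accept clones only after checking both junctions and sequencing the correction.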